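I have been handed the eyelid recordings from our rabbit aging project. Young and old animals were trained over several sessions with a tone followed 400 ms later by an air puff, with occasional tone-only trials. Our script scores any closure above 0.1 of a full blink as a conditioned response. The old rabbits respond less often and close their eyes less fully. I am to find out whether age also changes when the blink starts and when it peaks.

My first thought is to average the latencies, but what is in those averages? Eyelids make small movements at random times, and some exceed 0.1. Since the old rabbits produce fewer real responses, these movements will form more of their detections. A random fraction f shifts the mean by f × (random mean − true mean), usually toward the middle of the search window. Both onset and peak could look wrong in an animal whose learned blinks are perfectly timed. A finer onset estimator would only time the stray movements more precisely.

So each trial's size has to be in my main analysis.

1. I will take tone-only trials with stable baselines and closure above 0.1, and record onset, peak time and peak amplitude. I will search past 400 ms, remembering that extra length admits more stray movements.

2. I will plot amplitude against latency for each age, looking for large blinks peaking near 400 ms and small ones strewn everywhere. Session one shows what little preferred timing looks like, and running the detector on stimulus-free periods estimates false detections.

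3. For onset and peak separately, I will fit `latency ~ age_group + amplitude + factor(session) + (1|rabbit) + (1|rabbit:session)`. I must not center amplitude within rabbit or age group, which would leave the age difference unadjusted. I will use a spline if the relationship bends, and distrust the adjustment if amplitudes barely overlap.

4. I will refit without amplitude, then with a threshold above the small scatter, chosen with ages hidden. A gap that disappears under adjustment or the higher threshold may reflect weak learning. One surviving among similarly large blinks supports altered timing.

5. I will compare each rabbit's latency standard deviation divided by its mean at both thresholds, since adjusting means leaves the extra scatter.

6. I will report frequency, amplitude and adjusted timing with confidence intervals. The unadjusted estimate goes in too, because adjustment could hide an age effect that changes size and timing together.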